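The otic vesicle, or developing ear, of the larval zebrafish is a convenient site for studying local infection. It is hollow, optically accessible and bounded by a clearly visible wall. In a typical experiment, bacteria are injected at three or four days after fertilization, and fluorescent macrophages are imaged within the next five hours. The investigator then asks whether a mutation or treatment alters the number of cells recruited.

The age of the larva determines where those cells should be counted. At three days, macrophages enter the vesicle readily enough for its wall to serve as the boundary. By four days, entry is reduced, though still possible, and responders accumulate in adjacent tissue. An interior count then understates recruitment and may erase a difference between groups.

There are thus two sound designs. One is to inject at three days and count inside. The other is to inject at four days and score both the interior and a band around it, reporting each and analyzing their sum.

To size the band, plot macrophage density outward from the wall in a pilot of infected and mock-injected wild types. Take the distance at which the profiles join, and apply it to every group. The band also contains resident cells and cells drawn by the puncture, so subtract each group's mean mock total from its mean infected total.

The age difference is known from qualitative imaging of Mycobacterium marinum infections, and its cause and magnitude remain unsettled. Film a few larvae to verify the region, especially with other microbes, ages or cell types.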